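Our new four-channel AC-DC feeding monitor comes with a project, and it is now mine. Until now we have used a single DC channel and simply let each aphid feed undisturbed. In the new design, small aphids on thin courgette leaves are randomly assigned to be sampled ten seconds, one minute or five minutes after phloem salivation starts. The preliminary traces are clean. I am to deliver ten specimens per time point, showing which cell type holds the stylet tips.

Changing the monitor doesn't change my dependence on stylets staying in the leaf. Tipping liquid nitrogen onto each aphid is tempting when timing matters, yet the impact is apt to remove the insect and its mouthparts together. Every station must let me pour on top while the aphid shelters below.

That requires four rotatable holders, each with an access hole and its own anchor contact for the gold wire. I'll space them so that one pour cannot splash a neighbour, with nothing obstructing the top. After strapping in an attached leaf underside up, I'll wait for the aphid to cling and ease the holder over. Any feeding signal must survive the turn.

If our vacuum equipment is suitable, I'll solidify the nitrogen under vacuum for several minutes, then vent and pour within about 15 seconds. Subcooling should cut down the insulating vapour. Failing that, I'll test plain nitrogen, which may do.

At the assigned time, with the channel live, I pour on the upper face and immediately pile on powdered dry ice. I cut the frozen leaf off into 95% ethanol at −78.5 °C, where it stays two days or longer. A day or longer at −20 °C comes next, then gradual warming in a foam box.

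I'll scan each underside in ethanol by transmitted light on the stereomicroscope. Missing bodies are normal and often leave stylets behind, so every leaf gets searched. Working from the upper surface, I'll remove tissue, xylem included, down to the phloem. Cutting out roughly 50 mm² for staining and confocal work must wait until that is finished. A specimen counts if its waveform ran up to the freeze and its tips are visible. Unidentifiable cells get logged as uncertain.

Shielding still gives only about one retention in two or three tries. Thirty specimens will take at least 60 to 90 freezes, with dissection failures on top, and I'll revise that after a pilot. I have no measured size for the advantage, which is known from hands-on work with small aphids on thin melon leaves. If we extend to stems or thick leaves, cold may penetrate too slowly, and I'll need to compare retention and tissue condition for both pouring directions.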